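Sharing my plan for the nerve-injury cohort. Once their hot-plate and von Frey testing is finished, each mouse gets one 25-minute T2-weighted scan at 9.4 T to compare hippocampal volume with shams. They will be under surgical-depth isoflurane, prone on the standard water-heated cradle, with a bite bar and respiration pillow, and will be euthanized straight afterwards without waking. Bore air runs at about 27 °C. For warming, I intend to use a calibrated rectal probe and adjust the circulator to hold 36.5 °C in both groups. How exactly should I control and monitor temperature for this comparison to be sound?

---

The first thing I wonder is whether temperature could create a volume difference that isn't there. Nerve-injured mice might differ from shams in weight or peripheral blood flow and so cool differently on a fixed-temperature bed, but adjusting the circulator for each animal largely removes that. The brain can still sit somewhat below rectal temperature under isoflurane. With bore air at 27 °C and identical positioning, though, that offset should be modest and similar between groups. It would matter more for diffusion or relaxation measurements than for tracing anatomical boundaries.

Could a real difference be hidden instead? Blurring from irregular breathing or drift could do it, but the bite bar, respiratory monitoring and short scan make that unlikely. Tissue shrinkage or swelling from small temperature fluctuations over 25 minutes should be negligible. I also considered whether warming an injured paw could alter sensitivity, but behavioural testing is over and the mice never wake, so there is no later readout to contaminate.

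That leaves ordinary control. Keep each mouse warm from induction, insert the lubricated probe to a consistent depth of about 2 cm, and tape it to the tail, since a slipping probe reads low and invites overheating. Start with the water around 38 to 40 °C and begin scanning once the reading has stayed within 0.5 °C of 36.5 °C for about five minutes. Adjust in steps of roughly half a degree, allowing a few minutes for the cradle to respond. Log temperature and respiration throughout, keep anaesthetic depth and time from induction comparable, and report each group's mean temperature and range.

I'm confident that your warming plan is sound for this comparison, so go ahead with it as written.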